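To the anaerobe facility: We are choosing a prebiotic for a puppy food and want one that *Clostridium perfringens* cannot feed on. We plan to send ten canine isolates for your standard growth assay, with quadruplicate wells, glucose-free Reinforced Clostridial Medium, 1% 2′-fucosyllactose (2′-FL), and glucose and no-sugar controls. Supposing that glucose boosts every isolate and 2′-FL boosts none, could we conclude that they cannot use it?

Thank you for asking before shipping. You would be carrying a negative from one environment over to all others. What a cell does depends on its surroundings as well as its genes, so that step can fail even when the measurement is flawless.

In your case the environment is our standard broth, and there is a specific reason to distrust it. Strains of this species that show no benefit from 2′-FL in it can consume the sugar and make extra acid in yeast-Casitone medium. The evidence is modest and the cause has not been identified. Glucose would only tell us that the cells can grow, since it bypasses the enzymes needed for 2′-FL. You might therefore select an ingredient as unavailable to bacteria that can ferment it. We would report your supposed result as "undetermined".

Please order the assay in both media, for 48 hours, with a full set of controls in each, including uninoculated broth and a known user. Add thin-layer chromatography for residual 2′-FL, and acetate and butyrate measurements, regardless of turbidity. Sugar loss with extra growth or fermentation in either medium would make an isolate a user, although it would not prove use in a puppy's gut. If the sugar stays intact in both while the known user consumes it, you can write "use not detected" and list the conditions.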